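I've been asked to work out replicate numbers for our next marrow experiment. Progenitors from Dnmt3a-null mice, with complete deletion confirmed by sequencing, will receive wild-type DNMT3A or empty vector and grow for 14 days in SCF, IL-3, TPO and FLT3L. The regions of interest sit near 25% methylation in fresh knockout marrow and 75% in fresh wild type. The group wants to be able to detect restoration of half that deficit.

Can I use 25% as my expected control? That would be unsafe with R878H heterozygotes or Dnmt3b knockouts, which regain some methylation on empty vector, apparently because culture keeps their remaining DNMT3A plentiful. But our cells have no DNMT3A to sustain, and the deletion has been verified. Their controls should barely move, so the ordinary calculation applies.

Half of the 50-point deficit is 25 points. I'll power for 50% in the treated arm against 25% in the control, with no extra animals for recovery in culture.

Each mouse will supply both arms, so I need the standard deviation of the within-mouse differences. I'll put our best estimate of that into a paired t-test calculation, with a 25-point effect, 80% power and a two-sided alpha of 0.05. Mice are the replicates, however many wells we plate.

At harvest I'll score the regions already defined in fresh marrow and report (treated − control)/(75 − control). I expect that to be nearly the same as measuring correction from the fresh knockout level.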